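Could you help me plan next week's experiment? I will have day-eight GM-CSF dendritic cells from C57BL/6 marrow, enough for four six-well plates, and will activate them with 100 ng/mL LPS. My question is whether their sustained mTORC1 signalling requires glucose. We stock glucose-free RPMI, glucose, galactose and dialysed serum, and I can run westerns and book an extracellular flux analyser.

The usual choice is to exchange glucose for galactose, but that can hide the very response you want. These cells normally block their own respiration with nitric oxide. Galactose ends its production, so mitochondrial ATP output rises and AMPK never switches on to inhibit mTORC1. Your central comparison must be between normal and reduced glucose, with no other sugar added.

1. Activate every well in normal medium for 8 hours, because the cells need glycolysis to begin activating.
2. Wash, then feed with RPMI containing dialysed serum and 10, 4, 2, 1 or 0 mM glucose. This series locates your mTORC1 threshold. If cells run short, keep 10 mM and one condition at 0–2 mM.
3. Add three controls. Use 10 mM glucose with 20 nM rapamycin for the mTORC1-off baseline, 10 mM galactose alone to limit glycolysis while maintaining energy, and both sugars together, which should look like glucose alone.
4. Harvest after about 20 more hours, confirming that the deprived cells are still alive.
5. Blot pACC, pS6K, pS6 and HIF1α side by side. In low glucose, expect stronger pACC and much weaker pS6K and pS6. In galactose, expect all three to stay near control levels.
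6. Expect HIF1α to disappear in both conditions, and verify this with its target Phd3, as Hif1a mRNA does not reflect the protein. HIF1α has an additional glucose requirement, so losing it does not demonstrate mTORC1 inhibition.
7. On the analyser, subtract acidification after 2-deoxyglucose from basal acidification to obtain glycolysis. Subtract oxygen consumption after oligomycin from basal consumption to obtain ATP-linked respiration. Galactose should lower the first and raise the second.

Base your answer on the glucose series. These expectations come from qualitative blots about a day after LPS, so earlier effects would need their own time course.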